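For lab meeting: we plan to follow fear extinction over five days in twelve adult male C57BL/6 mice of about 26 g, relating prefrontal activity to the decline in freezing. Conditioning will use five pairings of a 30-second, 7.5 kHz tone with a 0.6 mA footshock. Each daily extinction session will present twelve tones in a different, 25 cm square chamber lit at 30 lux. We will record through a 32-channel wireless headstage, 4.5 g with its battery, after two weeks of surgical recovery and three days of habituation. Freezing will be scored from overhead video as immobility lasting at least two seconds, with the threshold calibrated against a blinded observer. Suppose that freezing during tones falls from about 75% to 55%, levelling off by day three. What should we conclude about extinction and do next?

A fall from 75% to 55% suggests partial extinction, but the video measures immobility, so the reading depends on whether anything besides fear keeps these mice still.

The chamber is distinct and dimly lit, and the conditioning is moderate. Three sessions provide 3 × 12 = 36 unreinforced tones against five pairings, which should permit substantial extinction, although this strain can extinguish slowly. Calibration against a blinded observer limits scoring error, but an observer can also mistake a resting mouse for a freezing one.

The headstage is harder to dismiss. It represents 4.5/26, or about 17%, of body mass before electrodes and cement are counted. Assuming a tolerable head load of about 10%, the allowance is 2.6 g, and even 15% allows only 3.9 g. Two weeks of recovery heals the wound, but three days of habituation does not establish that mice move normally under this weight for a whole session.

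Could the effect be large enough? If fatigue occupied an assumed 40% of otherwise active time, true freezing of 25% would score as 25 + 0.40 × 75 = 55%. If it occupied only 10%, true freezing of 50% would also score as 50 + 0.10 × 50 = 55%. The plateau therefore fits either strong or weak extinction. Prefrontal activity cannot arbitrate, because it also varies with movement.

Some extinction probably occurred, but the plateau should not be read as persistent fear. Load-related immobility is a substantial risk, although its contribution is unmeasured and could prove small.

The next step is to test the load before interpreting the recordings. Give the same mice tone sessions with and without the headstage in counterbalanced order, scoring both pre-tone and tone periods. The expectation, held with moderate confidence, is less immobility in both periods without it, which would call for repeating the experiment with a lighter or counterbalanced system. Low pre-tone immobility with tone freezing near 55% in both conditions would instead support incomplete extinction.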